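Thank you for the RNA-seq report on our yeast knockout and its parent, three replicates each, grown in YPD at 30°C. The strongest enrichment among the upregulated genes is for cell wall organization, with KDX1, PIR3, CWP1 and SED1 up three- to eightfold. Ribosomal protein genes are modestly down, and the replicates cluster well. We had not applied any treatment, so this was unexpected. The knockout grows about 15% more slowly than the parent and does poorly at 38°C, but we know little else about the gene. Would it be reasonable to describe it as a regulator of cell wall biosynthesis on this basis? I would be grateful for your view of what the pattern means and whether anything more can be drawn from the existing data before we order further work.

I would not call it a regulator yet. KDX1, PIR3, CWP1 and SED1 are typical targets of the cell wall integrity pathway, acting through Mpk1 (Slt2) and Rlm1, and many mutations induce them indirectly. The ribosomal decrease fits slower growth. You could reasonably write that "the deletion causes a transcriptional response characteristic of cell wall stress."

The likeliest causes are a defect in the wall or in secretion to it, followed by excess turgor from retained glycerol. Loss of a brake on the pathway is also possible.

In the existing data, check other pathway targets such as SLT2, CRH1 and GFA1, and compare the profile with published deletion profiles, allowing for the shared slow-growth signature. KAR2, PDI1 and HAC1 splicing would reveal secretory stress, while GPD1, GPP2 and STL1 report osmotic signalling, although normal levels would not exclude trapped glycerol. Also confirm the deletion from the reads, and check for altered neighbouring genes and chromosome-wide shifts suggesting aneuploidy.

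Before ordering more, complement the knockout, test whether 1 M sorbitol rescues growth at 38°C, and compare Zymolyase digestion with the parent. Rescue with fast digestion would justify wall carbohydrate analysis, whereas rescue with slow digestion would make intracellular glycerol my first measurement. Without rescue, I would follow the closest matching deletion profiles.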